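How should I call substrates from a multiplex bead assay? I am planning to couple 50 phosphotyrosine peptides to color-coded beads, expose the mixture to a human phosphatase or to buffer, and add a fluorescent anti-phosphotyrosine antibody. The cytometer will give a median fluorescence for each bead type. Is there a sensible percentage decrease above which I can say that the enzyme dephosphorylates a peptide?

Use a cutoff such as 70% to nominate candidates, and require product formation in solution before calling any of them substrates. No percentage can do both jobs, because your cytometer sees only bound antibody. Stained peptide slides have the same limitation, and there a little evidence suggests that an inactive phosphatase mutant may give hits too.

Set up two separately incubated and stained tubes each of buffer, enzyme and catalytic mutant, matching the protein concentrations. Many beads in one tube won't reveal variation between tubes. Apply the same cutoff to 1 − (treated median / buffer median) everywhere, even between the buffer tubes.

Buffer hits or inconsistent duplicates mean staining and normalization need attention first. For repeated mutant hits, you could try a protein-stripping wash your beads tolerate, applied to all tubes before staining. Recovery points to a covered epitope. Otherwise, assay the mutant stock for product formation.

Take enzyme-specific hits off the beads by ordering them as free peptides, adding a known substrate and a random non-hit. Run HPLC time courses over 1 to 120 minutes, and make your calls from the product peaks.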